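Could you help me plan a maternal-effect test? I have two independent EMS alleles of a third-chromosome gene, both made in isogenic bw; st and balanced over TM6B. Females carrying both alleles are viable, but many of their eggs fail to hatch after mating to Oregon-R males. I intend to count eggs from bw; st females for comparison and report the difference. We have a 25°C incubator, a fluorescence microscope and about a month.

Add mutant/TM6B sisters as a second control, and plan to stage embryos. The bw; st mothers may lose about half their eggs, apparently before the first mitosis finishes, which could hide your effect. That estimate has little evidence behind it, so check your stock and never subtract it as a correction. Sisters alone could inflate the effect by masking recessive background defects.

Mate all three groups to Oregon-R and score 300 to 400 eggs apiece after 48 hours. A substantial gap between the controls means hatching cannot settle your question.

In that event, fix at least 150 eggs per cross from brief collections aged to about 50 and 90 minutes. Use DAPI to assign mitotic cycles, then model cycle against genotype and collection time by ordinal logistic regression. Repeat after dropping the parental arrest stage from every cross, and present both fits with the proportions dropped.

You have support if the controls become alike and your mutants differ from each. Should your mutants stall at that same early stage, turn to outcrossing or a rescue transgene.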